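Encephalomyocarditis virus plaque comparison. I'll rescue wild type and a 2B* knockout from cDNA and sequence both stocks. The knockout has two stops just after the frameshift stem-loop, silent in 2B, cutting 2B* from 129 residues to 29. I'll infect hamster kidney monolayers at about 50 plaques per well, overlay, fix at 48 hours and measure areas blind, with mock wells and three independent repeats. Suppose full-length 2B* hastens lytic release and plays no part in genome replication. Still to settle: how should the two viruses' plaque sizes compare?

The knockout should make smaller plaques. Its genome will replicate normally, but slower lytic release will delay each round of spread, and those delays will accumulate over the several cycles that fit into 48 hours.

That reading could be undone if the mutations changed frameshifting efficiency, because this would alter how many ribosomes go on to make the downstream replication proteins. For that to happen, they would probably need to disturb the slippery sequence, the spacer or the stem-loop that 2A binds. Both stops lie beyond these elements, and they act only on ribosomes that have already shifted. Those ribosomes would have terminated at the end of 2B* anyway, while unshifted ribosomes still make an unchanged polyprotein. There is therefore little reason to expect a different protein balance, and sequencing the stocks covers reversion and stray mutations.

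The straightforward prediction holds. Plaque areas should be smaller for the knockout across the three repeats, reflecting slower release without full-length 2B*.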